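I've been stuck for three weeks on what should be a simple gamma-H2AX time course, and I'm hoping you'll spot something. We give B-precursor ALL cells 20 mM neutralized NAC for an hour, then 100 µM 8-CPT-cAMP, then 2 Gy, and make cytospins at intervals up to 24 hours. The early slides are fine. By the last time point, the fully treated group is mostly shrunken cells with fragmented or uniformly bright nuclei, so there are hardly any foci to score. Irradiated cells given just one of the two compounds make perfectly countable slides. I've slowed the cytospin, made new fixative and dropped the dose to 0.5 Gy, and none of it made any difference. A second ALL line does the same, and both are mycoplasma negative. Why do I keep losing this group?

Almost certainly, NAC plus 8-CPT-cAMP is killing the cells. Each is tolerated alone, but together they cause heavy apoptosis in B-precursor ALL cells even without radiation, which is why quartering the dose changed nothing. Shrunken cells with fragmented or uniformly bright nuclei fit, since apoptosis itself produces pan-nuclear gamma-H2AX. The killing appears independent of ROS scavenging and may involve Epac and sustained calcium elevation.

Run vehicle, each compound and both, at 0 and 2 Gy, and measure annexin V, viability and counts at 4, 8 and 24 hours. Death in the unirradiated combination settles it. Include the analog with NaCl matched to the NAC's osmolality, since 20 mM neutralized NAC adds roughly 40 mOsm, and check the medium's pH at the end.

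To recover your time course, replace NAC with 100 µM ascorbate for the same hour. Check that it lowers ROS under your conditions and that unirradiated cells tolerate it together with the analog. If you need NAC, try forskolin or 8-Br-cAMP as the agonist, with the same controls. Lowering NAC or washing it out just after irradiation may not avoid the interaction.

If you must keep this pair, stop before death begins, though even your early slides may include cells entering apoptosis. Co-stain for cleaved caspase-3 and report the excluded fraction, because scoring only survivors biases apparent repair. Don't take the loss of this group as evidence that cAMP protection depends on ROS.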